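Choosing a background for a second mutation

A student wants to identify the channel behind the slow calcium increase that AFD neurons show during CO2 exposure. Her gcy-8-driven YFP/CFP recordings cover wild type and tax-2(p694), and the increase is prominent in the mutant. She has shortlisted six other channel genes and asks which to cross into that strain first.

The p694 lesion lies in a promoter, so the surviving increase may still require TAX-2. Indeed, this late rise is exaggerated in p694 yet missing in the null tax-2(ot25). Six crosses could be spent pursuing a pathway inferred from the wrong allele.

She should first put her sensor into ot25 and image all three genotypes. Losing TAX-2 weakens gcy-8 expression, so selecting bright offspring may discard the homozygotes she needs. She should sequence faint candidates, expose them longer, and record wild type identically.

Each phase then receives its own (Rf − R0)/R0. For the rise, R0 is the mean ratio over the 30 seconds preceding CO2, and Rf covers the pulse's final 30 seconds. The initial dip and removal spike need separate windows flanking their respective switches. A missing phase counts only if a wild-type change would clear the noise.

Neither allele silences AFD completely. Whatever persists in ot25 is the proper target for her search, and ot25 is the background for those crosses.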